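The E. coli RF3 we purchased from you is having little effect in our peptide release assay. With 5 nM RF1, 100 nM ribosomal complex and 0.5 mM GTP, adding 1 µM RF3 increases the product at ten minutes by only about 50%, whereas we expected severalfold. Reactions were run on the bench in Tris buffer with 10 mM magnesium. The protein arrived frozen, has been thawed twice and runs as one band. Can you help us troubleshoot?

The first things to check are temperature and your ten-minute endpoint. After peptide release, ribosomes appear to need an activation step before RF3 can recycle RF1. Near 20°C this takes tens of seconds, so even fully active RF3 may give only about twofold stimulation. At 30°C it takes about a second. The delay may differ for your complex, so compare bench reactions with prewarmed ones at 30 to 37°C.

RF3 also speeds up RF1 recycling without raising the final yield, so the control catches up as substrate runs out. Please sample at 0.5, 1, 2, 5 and 10 minutes with and without RF3, and compare initial slopes. Include a reaction without RF1 for background and one with 1 µM RF1 to define the releasable total. If your RF3 reaction reaches that total early, as is likely when warm, lower RF1 to 1 nM or less.

If stimulation stays weak, GDP is the next suspect, since it competes with GTP for RF3 and accumulates in old stocks and during the reaction. Use fresh 1 mM GTP with 3 mM phosphoenolpyruvate and 50 µg/mL pyruvate kinase, and preincubate with RF3 for ten minutes at 37°C.

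Your buffer may also contribute, as higher magnesium disfavors the subunit rotation RF3 promotes. Try 7 mM magnesium with 70 mM ammonium chloride and 30 mM KCl at 37°C.

Two thaws are unlikely to be the cause, although one band doesn't establish activity, so use a fresh aliquot if you have one. If initial rates still barely differ, send us the lot number and time courses so we can look into the lot and discuss a replacement.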